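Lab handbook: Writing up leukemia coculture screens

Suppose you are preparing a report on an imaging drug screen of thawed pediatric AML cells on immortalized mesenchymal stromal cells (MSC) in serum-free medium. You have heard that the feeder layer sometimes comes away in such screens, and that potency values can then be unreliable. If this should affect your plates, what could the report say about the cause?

Such data arise when leukemia cells added in fresh medium lift the feeder, while stroma-only wells stay intact.

1. Attribute detachment to the added sample, but name no mechanism, since it is unknown.
2. Call detachment the likely cause of discordant potencies. Confirmation needs detaching and intact cultures with the same sample and medium.
3. Withhold potencies from strongly detached cocultures, because they are unreliable.
4. Repeat alongside fresh medium, adding cells in three-day MSC-conditioned medium at one third of the final volume, which markedly reduces detachment. Report values from layers that hold.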